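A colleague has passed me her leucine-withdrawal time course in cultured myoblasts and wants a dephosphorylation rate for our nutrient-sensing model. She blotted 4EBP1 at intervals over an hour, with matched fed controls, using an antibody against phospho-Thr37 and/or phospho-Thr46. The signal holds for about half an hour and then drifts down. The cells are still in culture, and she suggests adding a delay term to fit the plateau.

Most people would start by fitting a lag and an exponential to the densitometry. But this antibody keeps binding until both phosphates are gone. The double form could be draining from the first minute while the single form builds up, and I'd be modelling a delay created by the readout.

I need a curve for each form. I'll repeat the time course with SILAC, keeping light cells fed and withdrawing leucine from heavy cells, then mix equal protein at each time. I'll digest so that both sites stay on one peptide with the epitope intact, pull that peptide down with her antibody, and resolve the forms by mass spectrometry, 79.97 Da apart. Each form's heavy/light ratio gets divided by the ratio for a separately captured, unmodified 4EBP1 peptide. A label swap should invert the raw ratios.

I'll fit these as fold changes, since peak heights across forms don't give occupancy. The blot alone can't establish masking. An early fall in double form with rising single form would, whereas two initially flat curves would support her delay.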